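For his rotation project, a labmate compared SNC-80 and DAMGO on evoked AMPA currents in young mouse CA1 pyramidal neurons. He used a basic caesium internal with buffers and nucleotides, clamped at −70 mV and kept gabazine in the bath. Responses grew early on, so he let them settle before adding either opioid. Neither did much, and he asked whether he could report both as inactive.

He should first repeat the recordings with 100 µM spermine in the pipette. The early growth suggests polyamine loss, which can occlude enhancement even at this voltage. With spermine supplied, δ agonists such as SNC-80, and also tianeptine, can boost currents despite GABA-A blockade, probably by easing postsynaptic polyamine block. Not every lab agrees, so he should interleave spermine-free cells and compare.

DAMGO is less certain, because some µ agonists merely disinhibit even when native polyamines remain. It also needs field recordings with and without gabazine, where enhancement abolished by gabazine would point to disinhibition.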